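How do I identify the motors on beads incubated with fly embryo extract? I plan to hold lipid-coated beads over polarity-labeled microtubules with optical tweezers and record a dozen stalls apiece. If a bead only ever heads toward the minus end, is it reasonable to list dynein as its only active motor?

Not yet. Lipid-coated beads with rat brain or Dictyostelium motors usually pull one way per placement, yet many reverse after release and return. Treat your fly beads as unresolved after one placement.

Using washed beads, record, lift clear of microtubule and coverslip, switch the trap off briefly, recapture, and return to the same microtubule seconds later. Compare a few dozen with beads left in place equally long. If fly motors behave similarly, retesting will add reversals, and you should retest every bead. If it adds none, try a dynein inhibitor that does not lock beads to the track before calling kinesin absent.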